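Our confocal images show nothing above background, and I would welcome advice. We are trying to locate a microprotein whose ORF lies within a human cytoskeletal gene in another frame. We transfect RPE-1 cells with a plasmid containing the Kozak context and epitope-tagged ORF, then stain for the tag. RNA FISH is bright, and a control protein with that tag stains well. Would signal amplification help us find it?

There may be little protein to amplify. An isolated internal start can be missed by scanning ribosomes, whereas its natural upstream sequence can favor expression despite containing other AUGs.

Image three otherwise identical plasmids: yours, one including the entire native leader, and one with that leader's AUGs mutated. Compare staining among cells with similar FISH signals, and confirm any recovered staining with a mutant of the microprotein's start. Keep using DNA, as the gain can diminish with transfected RNA and become a loss in extracts. Precedent is slim, so rescue is not assured.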